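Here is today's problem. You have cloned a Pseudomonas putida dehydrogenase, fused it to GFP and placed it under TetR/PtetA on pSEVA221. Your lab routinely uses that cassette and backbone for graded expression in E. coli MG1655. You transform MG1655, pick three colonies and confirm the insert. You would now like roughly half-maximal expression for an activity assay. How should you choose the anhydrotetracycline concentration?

You may remember that this cassette can be almost fully on without inducer when it moves into P. putida. Labs get mixed results with Tet designs there, so anyone making that move should test their exact construct. But look at what moved today. Only the enzyme's gene came from Pseudomonas, and the switch remains in its familiar E. coli host. So run an ordinary dose series, including zero, and subtract the empty-vector fluorescence. Fit the curve, then choose the concentration that puts you halfway between baseline and plateau.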